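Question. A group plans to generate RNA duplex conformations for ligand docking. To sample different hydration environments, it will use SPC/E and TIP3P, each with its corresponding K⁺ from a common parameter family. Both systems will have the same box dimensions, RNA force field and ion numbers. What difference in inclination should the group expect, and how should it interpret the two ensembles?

Model answer. Box size could alter ion contacts, but it is equal here. However, the ensembles differ in a supporting component as well as in the one deliberately varied. A supporting component that touches the molecule can produce an effect that then gets assigned to the intended variable.

That component is K⁺, whose parameters change with the water. The direction has to be known rather than deduced: the SPC/E version binds more at the phosphates and major groove. Describing the docking ensembles as two hydration states would conceal this.

Expect inclination to be roughly a degree higher in SPC/E, mainly because of its ion parameters, though the supporting evidence is limited. Equal ion numbers do not ensure equal binding. Before interpreting the ensembles, the group should exchange ion sets between the waters in two diagnostic runs, and count cations within about 3.5 Å of the RNA in all four systems. If this explanation holds, the SPC/E ions should raise both contacts and inclination.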